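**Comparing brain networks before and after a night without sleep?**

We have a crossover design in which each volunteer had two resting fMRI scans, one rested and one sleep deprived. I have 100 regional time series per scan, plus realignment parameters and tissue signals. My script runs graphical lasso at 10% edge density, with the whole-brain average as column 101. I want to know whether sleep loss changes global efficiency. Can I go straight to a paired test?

**Best answer**

Fix column 101 first. Tired people may move differently, and graphical lasso metrics track head motion at about 5–25% density, becoming largely insensitive only in denser graphs. Pairing cannot cancel movement that differs between visits. Although partial correlations condition on your extra column, expect it to leave the motion dependence intact. Regressing that signal out beforehand reduces it.

For each scan, remove drift, white matter, cerebrospinal fluid and 24 motion terms. Then fit x = a + b·g + e for every region, where g is the whole-brain average, and give graphical lasso only the 100 residual series. Keep a version without global regression too, since it can distort contrasts.

Tune penalties to matched densities from 2% to 50%, and plot the correlation between efficiency and mean framewise displacement for both versions. Compare them by bootstrapping volunteers, keeping their visits together. This check matters because the evidence is narrow and comes from young adults.

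Finally, model efficiency on condition, mean displacement and average pairwise correlation, with a random intercept per volunteer. Adjustment may absorb some real sleep effect.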